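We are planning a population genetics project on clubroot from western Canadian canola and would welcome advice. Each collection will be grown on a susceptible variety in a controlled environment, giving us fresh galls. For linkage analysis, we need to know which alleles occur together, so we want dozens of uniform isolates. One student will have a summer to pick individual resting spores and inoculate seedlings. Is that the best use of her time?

She could lose most of those inoculations. Have her pick intact, spore-filled host cells, rinse each free of outside spores, and release its contents onto one pot of seedlings. Roughly nine in ten take, most likely thanks to the thousands of spores delivered. Alberta material usually comes out almost pure even from very mixed galls, which you should expect but confirm for other provinces. Compare establishment and purity in a small batch against single spores and the same dose of bulk spores. Make cells her starting method, and analyse only isolates that pass screening at the parent's mixed markers.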